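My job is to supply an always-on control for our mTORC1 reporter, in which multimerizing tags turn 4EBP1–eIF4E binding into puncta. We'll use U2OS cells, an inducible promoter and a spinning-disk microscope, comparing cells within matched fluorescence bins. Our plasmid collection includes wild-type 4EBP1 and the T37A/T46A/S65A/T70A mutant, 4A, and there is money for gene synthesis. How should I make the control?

Unequal expression is the obvious worry with clustering, but the matched bins handle it.

What bothers me is that the handy option counts on a limited block being total. Partial blocks let some activity through, and a sensitive system shows it. Fly geneticists meet this when a drug-stabilised repressor is supposed to hold a gene knockdown off until adulthood: at 25°C it leaks, and flies can emerge already impaired.

My repressor, so to speak, is four alanines, and my leak would be mTORC1 still restraining binding. Fed control cells would sit below the real maximum, inflating everything that I scaled to them.

And 4A can indeed gain puncta when mTORC1 is inhibited, though labs disagree, so I'll check ours. The cause is probably extra sites, but they're unmapped, so adding one guessed mutation won't be dependable. I'll order 4EBP1 with all serines and threonines changed to alanine. I'll also order one that keeps just the four major sites, which should respond normally if heavy mutation doesn't force clustering. Each construct gets vehicle or 50 nM Torin1 for twelve hours, and my control must score equally high in both.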